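It is easy to mistake a repeatable MRI estimate of axon radius for an accurate one. However, radii calculated from the directional mean and the directional variance of the signal can each survive a rescan while disagreeing with one another. Branches of neighbouring glial cells are possibly responsible.

Functional brain imaging has a related trap. One denoising program starts from a random guess, and a different guess can reverse which cleaning pipeline ranks best. Resampling participants from a single run never shows this spread. The mechanisms differ, but each precision check leaves an influential choice untouched. We ask users to look for such choices in requests like this one.

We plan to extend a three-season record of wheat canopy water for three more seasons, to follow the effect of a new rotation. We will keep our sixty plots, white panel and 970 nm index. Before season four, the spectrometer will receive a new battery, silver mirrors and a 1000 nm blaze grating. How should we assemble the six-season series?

Here the measuring system is constant within each half of the record and differs between halves, so no season's error bars will include its influence. The two optical configurations are your two radius formulas, and resampling plots is as blind as resampling participants. A step in either direction could be attributed to the rotation. Unlike software, moreover, a past crop cannot be rerun.

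New mirrors or gratings can offset the index even with the same white reference. The size and sign must be measured, so book an overlap before the refit, with a second unit to bridge the change. Read the same wet and dry plots simultaneously with old and new configurations, matching height, field of view, panel and smoothing. Graph old minus new against their mean. Without a trend, add the average difference to later seasons; with one, use Deming regression. Check on withheld plots, preferably another day, and carry the calibration uncertainty into the series.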